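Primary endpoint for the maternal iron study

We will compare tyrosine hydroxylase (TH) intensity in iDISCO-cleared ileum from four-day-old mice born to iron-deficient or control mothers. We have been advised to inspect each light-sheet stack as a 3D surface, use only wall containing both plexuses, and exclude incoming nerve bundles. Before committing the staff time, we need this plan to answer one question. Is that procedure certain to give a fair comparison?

It gives comparable anatomy, though how much it changes TH values is unquantified. Images show that intact-looking neonatal mouse ileum can lack outer wall and myenteric plexus after clearing, and that incoming bundles fluoresce intensely. Selection by appearance is therefore unsafe.

Every sample will receive a 3D autofluorescence surface reconstruction, which we will search for exposed submucosal plexus. We will keep regions with both plexuses complete and remove bundles, mucosa and gut contents. The diets will be compared on TH intensity per volume of retained wall.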